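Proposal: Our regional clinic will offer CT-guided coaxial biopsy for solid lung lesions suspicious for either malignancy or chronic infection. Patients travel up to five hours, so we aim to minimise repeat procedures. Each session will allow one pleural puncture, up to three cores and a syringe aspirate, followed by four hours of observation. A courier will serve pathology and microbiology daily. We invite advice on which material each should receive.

Review: Because repeats are costly, the useful measure is how often everything collected at a visit fails at once. Picking the top performer for each diagnosis doesn't necessarily minimise that. A mediocre test earns its place if it works on the occasions when the good one doesn't.

The natural allocation here is tissue to pathology and fluid to microbiology. Then every cancer whose cores are all crumbled or unrepresentative means a missed diagnosis and another long journey, although the answer may have been in the syringe.

Please send part of the aspirate for a cell block. It is no substitute for cores, as it misses nearly a third of cancers. But the two miss partly different patients, for reasons not established, and using both should take you from about one cancer missed in eight to one in sixteen. The support is retrospective, and the approach hasn't been compared with taking extra cores.

Specify that the operator removes the gun and aspirates with a 10 mL syringe on the introducer, which respects your single puncture. This should be attempted in stable patients whether coring succeeded or not. Microbiology's portions stay sterile and unfixed, and the balance goes into formalin. No best split is known, so have both laboratories set minimum volumes before the clinic opens.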